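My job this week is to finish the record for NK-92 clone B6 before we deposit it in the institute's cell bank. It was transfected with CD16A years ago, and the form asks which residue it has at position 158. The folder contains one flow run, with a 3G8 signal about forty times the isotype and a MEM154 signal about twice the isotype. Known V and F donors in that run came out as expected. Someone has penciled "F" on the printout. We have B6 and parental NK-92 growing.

I need to sequence B6's CD16A cDNA before I put any letter on that form. I'll amplify a region covering residues 48 and 158, with parental NK-92 alongside because the host keeps its own FCGR3A. A tube without reverse transcriptase will tell me whether I'm amplifying leftover DNA. A verified construct sequence would do if I found one, but I prefer to read what these cells express. I'll also check whether two constructs went in. If so, I'll need deep sequencing, as I can't assume an even mixture.

The penciled F presumably came from the donor rule, but a V transfectant could produce this very printout. These lines can have tens of times less CD16 than primary NK cells, which is probably why MEM154 struggles on them. The donors reassure me about the vial without telling me whether it could detect V on B6. The density explanation hasn't been tested directly, and the evidence is from one laboratory, so I won't treat any ratio as a cutoff.

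I'll repeat 3G8 on the current culture, dividing its geometric mean by the isotype's. That establishes surface expression and gives a rough density, allowing for its slightly better binding to V.

Could MEM154 still go in the record as support? I would need sequenced V and F NK-92 transfectants, grown like B6, with similar 3G8 brightness and stained beside it. Only if they separated run after run would I interpret MEM154 or the MEM154-to-3G8 ratio.

I can skip two shortcuts. A night without IL-2 may lift 3G8 without helping MEM154. Rituximab-dependent killing looks much alike across variants at saturation, and any gap at lower doses depends on the target.

For now I'm writing "CD16A-positive by 3G8; residue 158 undetermined." If the sequence says V, I'll enter V, and the old faint staining won't count against it.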